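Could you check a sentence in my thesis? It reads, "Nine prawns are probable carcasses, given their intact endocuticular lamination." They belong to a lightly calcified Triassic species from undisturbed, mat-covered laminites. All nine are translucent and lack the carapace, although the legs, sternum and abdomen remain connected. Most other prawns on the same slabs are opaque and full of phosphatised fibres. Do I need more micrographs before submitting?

Your nine look empty while their neighbours appear full of muscle, and they lack only the carapace. That combination points to moults. More micrographs will not rescue the sentence, since thin prawn moults can preserve even the innermost laminae, contrary to the rule derived from lobsters.

Confirm that the fibres are muscle and are routine in comparable specimens. Then inspect the nine in visible and 365 nm light. As both tissues luminesce, record spectra from several 1 mm² spots per body through a 410 nm long-pass filter, divide each by its peak value, and compare with muscle and cuticle on those slabs.

Your laminites and mats suggest calm water and prompt covering. Document that, because carcasses left exposed can also lose their carapaces.

If the bodies are well exposed and match cuticle throughout, write, "Nine prawns are interpreted as moults, given the absence of expected muscle and selective carapace loss." Any with muscle are carcasses, and any too concealed to judge remain indeterminate.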